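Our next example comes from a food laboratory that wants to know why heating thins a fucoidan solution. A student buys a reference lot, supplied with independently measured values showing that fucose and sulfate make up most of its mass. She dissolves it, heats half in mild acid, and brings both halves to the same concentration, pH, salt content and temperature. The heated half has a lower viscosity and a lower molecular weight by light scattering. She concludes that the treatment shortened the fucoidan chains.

She is entitled to that reading. We would hesitate if she had only a catalog name and a size, because powder containing no detectable fucoidan can still return a respectable molecular weight. In that case, we would ask for evidence of fucose and sulfate before naming the polymer. But remember what came with her bottle. Both were measured independently for that lot, so its identity is settled. She can compare the two size distributions in the ordinary way and report that the treatment cut the chains, which accounts for the thinner solution.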